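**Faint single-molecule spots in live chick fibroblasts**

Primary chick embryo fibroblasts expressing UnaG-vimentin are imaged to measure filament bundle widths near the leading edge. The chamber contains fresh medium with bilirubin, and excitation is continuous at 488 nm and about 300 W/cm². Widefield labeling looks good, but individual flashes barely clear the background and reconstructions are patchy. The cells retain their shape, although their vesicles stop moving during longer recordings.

**Likely cause:** Dissolved oxygen speeds the photo-oxidation of bound bilirubin, ending each flash early. The stalled vesicles suggest light damage, probably through reactive oxygen species. More laser power or aeration will not solve either problem.

**Remedy:** Use an oxygen scavenger, even though the cells are alive. UnaG keeps blinking, but switches off about five times more slowly and emits more photons per event.

1. Prepare phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES at pH 8 to counter acidification.
2. Immediately before recording, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin.
3. Image in a generous volume, lowering bilirubin if spots overlap. Restore growth medium afterwards.

**Verification:** Compare photon counts with and without scavenger. Cos7 cells can survive over three hours after up to 15 minutes at this intensity under epi-illumination, but protection needs revalidating in chick cells. Follow illuminated and unilluminated cells for several hours, checking vesicle movement, shape and viability staining. Survival does not prove normal physiology, and this buffer may be unsuitable for oxygen-dependent processes.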